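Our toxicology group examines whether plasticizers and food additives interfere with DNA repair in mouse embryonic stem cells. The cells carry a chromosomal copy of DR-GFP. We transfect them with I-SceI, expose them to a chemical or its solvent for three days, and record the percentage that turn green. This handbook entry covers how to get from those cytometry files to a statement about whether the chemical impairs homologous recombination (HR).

1. Run solvent and chemical both with and without I-SceI, at matching dose and duration, for every chemical and reporter line. Some compounds produce GFP without the nuclease, which can fill in the signal lost through inhibition. Replicates and transfection normalization leave this error intact.

2. Read the wells lacking I-SceI first. If they match, use the ordinary comparison with solvent. If the chemical adds appreciable background relative to the nuclease-induced signal, record the result as confounded and continue below. Subtraction is only approximate, since the signals may not add. Evidence for this artifact is narrow and comes from human cells, so let these wells decide whether it affects ours.

3. Linearize non-replicating reporter plasmids in vitro, so that the break exists before the chemical meets the DNA. Use separate colors for HR, microhomology-mediated end joining (MMEJ), non-homologous end joining (NHEJ), and transfection. For MMEJ, choose 6-base microhomologies recessed 10 bases from the break, which favor dependence on polymerase theta.

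4. Pretreat for about two hours, transfect, and run flow cytometry at 24 hours. Confirm that the cell cycle is unchanged, because a shift can itself alter repair.

5. Transfect intact reporters in parallel under every treatment to correct for effects on expression. Calculate F as positive cell count times mean intensity for the reporter, divided by that product for the transfection marker. Compare percent repair, 100 × F(cut)/F(intact), between chemical and solvent.

6. Validate the plasmids in our cells. Blocking polymerase theta should lower MMEJ, while DNA-PKcs inhibition should nearly eliminate NHEJ and raise HR and MMEJ. Neither control replaces step 1, as neither contains the test chemical.

7. Word the conclusion cautiously. Plasmids lack native chromatin and replication, and the exposure is shorter, so a decrease supports chromosomal inhibition without proving it. Discuss competition between pathways only once background is excluded.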